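A calcium add-back assay is supposed to tell you whether calcium regulates a transporter. In negatively charged vesicles at low salt, removing calcium can stop uptake, and restoring it revives uptake. Yet this happens even without the protein's calcium sensor, probably because the membranes need divalent ions.

You see the general difficulty: a switch can work beautifully without involving the part you care about. Now take a mapping problem.

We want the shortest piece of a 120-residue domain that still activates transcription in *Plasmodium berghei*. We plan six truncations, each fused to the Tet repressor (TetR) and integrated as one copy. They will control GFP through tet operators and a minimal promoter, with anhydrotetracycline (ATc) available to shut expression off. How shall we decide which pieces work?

ATc displaces the whole protein, so it cannot separate your fragment from everything attached to it. Think of ATc as the calcium switch and the fragment as the sensor. In this parasite, TetR can give repressible expression with no domain at all. You might trim away every useful residue and still announce a minimal activator.

Magnesium can stand in for calcium's general effect on vesicles, but we have no such additive here. Borrow the sensorless construct instead. Make a single-copy TetR-only line with matching locus, promoters and reporter, and check that all the proteins are comparably expressed. Measure untreated schizonts in independent experiments. Your answer is the shortest fragment that significantly exceeds TetR alone.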